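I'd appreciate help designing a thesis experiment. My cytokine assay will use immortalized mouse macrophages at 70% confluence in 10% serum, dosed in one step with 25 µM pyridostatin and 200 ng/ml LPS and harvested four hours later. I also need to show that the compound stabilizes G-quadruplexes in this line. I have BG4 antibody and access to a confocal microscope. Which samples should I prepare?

Your assay combines two interventions, whereas this claim concerns only one. That matters when the evidence is a structure that folds and unfolds as the cell works. A second intervention changes that work, and can leave the first with no visible signature by harvest.

LPS has this effect on pyridostatin in your system. Added at the same time or beforehand, it can keep BG4 at baseline, possibly because the combination silences transcription that quadruplex formation relies on. Cytokines still fall with co-treatment, so simply staining your assay samples could wrongly suggest that the compound cannot stabilize quadruplexes in this line.

Prepare two sets of LPS-free coverslips, one with vehicle and one with 25 µM pyridostatin, matching the assay's density, medium and four-hour exposure. Record BG4 intensity per nucleus and express the treated mean relative to vehicle. Do this in three independent experiments, looking for a value above one every time.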